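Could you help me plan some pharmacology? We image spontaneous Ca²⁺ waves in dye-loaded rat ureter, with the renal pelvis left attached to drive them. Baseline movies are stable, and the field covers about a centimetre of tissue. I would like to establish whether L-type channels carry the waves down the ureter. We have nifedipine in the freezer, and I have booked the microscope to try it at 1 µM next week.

Order isradipine, nicardipine and the selective T-type blocker TTA-A2 first, because your answer could depend on which dihydropyridine you pick. In mouse renal pelvis, 1 µM isradipine can erase visible waves that nicardipine spares, and nifedipine is inconsistent. Survival may reflect Cav1.3, an L-type channel less sensitive to these drugs than Cav1.2. Abolition may involve T-type channels, which isradipine also inhibits.

1. Assign separate preparations to each of those three drugs and to time-matched vehicle. Nifedipine can be an extra group. Pilot with three rats per group, and use the variance to size the full experiment.
2. Go from 1 nM to 10 µM in tenfold steps, waiting ten minutes and recording for five at each. For single-dose movies, take ten minutes of baseline and twenty at 1 µM.
3. Score frequency and amplitude at the upper and lower ends separately, since some waves may fade without treatment.
4. Make a space-time map from a line along the ureter. Propagation is 100 × each wave's distance / the longest distance in that recording. Include waves that stop short, and compare averages per rat.
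5. Follow wall motion, because contractions can outlast detectable fluorescence.

If both nicardipine and isradipine suppress waves below 1 µM, you have support for L-type dependence. If only isradipine does, write "isradipine-sensitive waves" and offer Cav1.3 block, T-type block or both as explanations. An effect of TTA-A2 supports a T-type contribution without revealing isradipine's target. Surviving waves do not establish L-type independence, even if the drug removes the response to 60 mM KCl, because depolarisation strengthens the block.

The mouse evidence is thin and neither explanation has been tested directly, so let your own curves show whether rat ureter behaves similarly. Naming a subtype would take cell-specific deletion or drug-insensitive channel mutants, and muscle fluorescence cannot tell you which cells the drugs act on.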